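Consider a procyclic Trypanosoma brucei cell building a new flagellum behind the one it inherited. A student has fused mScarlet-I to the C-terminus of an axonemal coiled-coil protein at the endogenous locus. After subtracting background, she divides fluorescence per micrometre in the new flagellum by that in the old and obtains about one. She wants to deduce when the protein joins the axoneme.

Fluorescence records the fusion's history. Assuming rapid fluorophore maturation, her ratio is R = new fusion density / old fusion density.

Early entry gives R ≈ 1, and delayed entry gives R < 1. But C-terminal tagging can remove the delay without changing the destination, possibly through 3′ UTR replacement or altered binding. Both native schedules can therefore yield R ≈ 1, however many cells she measures.

Separating them requires another observation: R for an N-terminal mScarlet-I fusion retaining the native 3′ UTR. A value near one supports early entry. A clearly lower value suggests a concealed delay, which she should verify without tags.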